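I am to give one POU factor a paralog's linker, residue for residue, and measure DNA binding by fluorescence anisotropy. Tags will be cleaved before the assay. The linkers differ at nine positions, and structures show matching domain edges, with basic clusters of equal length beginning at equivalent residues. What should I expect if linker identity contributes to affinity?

Tag interference is the obvious worry, but the tags will be gone. I am, however, altering one part while assuming that another stays normal, which can inflate the first part's importance. Disabling proofreading in an enzyme that loads isoleucine onto transfer RNA can, for unknown reasons, slow loading too.

In a linker swap, the unintended change arises when the donor has a longer cluster, whose first residue gets counted as linker and brings along its charge. My clusters are equally long and have clear edges, so there is no surplus residue to misassign. Aligning them as whole units gives exactly the cut that counting gives.

I expect a shifted binding curve if the linker differences matter, though I cannot predict its size or direction. I'll order the ordinary equal-length swap.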